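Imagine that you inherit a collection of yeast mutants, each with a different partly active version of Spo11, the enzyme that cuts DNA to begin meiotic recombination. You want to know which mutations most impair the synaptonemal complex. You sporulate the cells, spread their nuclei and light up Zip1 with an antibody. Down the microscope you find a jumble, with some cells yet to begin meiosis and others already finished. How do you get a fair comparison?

Many of you will suggest removing NDT80, so that everyone stops at pachytene. But think about what a weak enzyme can do with the extra time. It probably goes on cutting. After a long hold, a mutant that ordinarily shows only the odd fragment of complex can have some in almost all its nuclei. Its neighbor in the collection may barely budge. Because the benefit depends on the allele, stopping everyone equally can still put them in the wrong order.

So let meiosis run, and match the stages at the microscope. Take isogenic NDT80 diploids at a single temperature, and add an antibody against Red1, which builds up in prophase and is gone by the first division. Find when Red1-positive nuclei and synapsis peak in each strain, and examine at least a hundred such nuclei then. Your measure is the share with two or more Zip1 lines. Make sure the samples on either side agree.

Our knowledge here comes from long, cold arrests in one slow background. Whether a brief hold distorts fast SK1 strains would need its own side-by-side test.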